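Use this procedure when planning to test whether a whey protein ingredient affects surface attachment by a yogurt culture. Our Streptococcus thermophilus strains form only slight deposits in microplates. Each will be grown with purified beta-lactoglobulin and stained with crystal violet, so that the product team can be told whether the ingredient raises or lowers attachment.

1. Prepare inoculated and sterile medium, each with protein and with an equal volume of buffer. Use at least three wells per group and process them on one plate, so that handling is comparable.

2. Before any correction, check each sterile group against its inoculated partner. This is the critical step. Sterile wells containing PLL lectins take up more stain than matching Photorhabdus cultures, and dairy proteins with our strains might do likewise.

3. Never subtract a sterile value that clearly exceeds its partner. The result would be a negative deposit, and recording it as zero would suggest that attachment had been abolished.

4. When this check fails, compare the uncorrected protein and buffer cultures. Doing so gives a reasonable test of changed staining without relying on the rejected blank.

5. List sterile readings in their own columns, so that the product team can see any interference.

6. Word the conclusion to suit a slight deposit, which can mask small effects. If the culture groups do not differ, enter "no change in staining detected" on the ingredient report.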